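To count dying brain cells that contain synuclein deposits, mouse researchers must first find the deposits. The customary phosphorylation stain misses some, often in dying cells, for unknown reasons. Finding deposits by the shape of their fluorescently tagged protein avoids this. In general, a cell's condition can affect whether its label shows.

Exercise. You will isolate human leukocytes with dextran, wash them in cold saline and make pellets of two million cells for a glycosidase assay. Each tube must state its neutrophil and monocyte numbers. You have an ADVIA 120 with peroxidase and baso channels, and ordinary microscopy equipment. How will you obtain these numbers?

Solution. The cells will be identified after handling, which can deplete a label and hide the cells most affected. Myeloperoxidase corresponds to the phosphorylation stain, and neutrophils that have released it correspond to the unstained deposits. Here the cause is known, since even gentle isolation triggers release. The missed cells also reappear elsewhere: the analyser calls them monocytes, so both numbers on the tube would be wrong.

Use shape, as the mouse researchers do, and discard the suspension's automated differential. Measure the total in the baso channel, whose nuclear measurements are unaffected. At eight million cells per mL, for example, each pellet needs 0.25 mL. Then classify 400 cells on a stained cytospin. Fractions of 65% and 5% would mean 1.3 million neutrophils and 100,000 monocytes. Write "cytospin" beside those figures.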